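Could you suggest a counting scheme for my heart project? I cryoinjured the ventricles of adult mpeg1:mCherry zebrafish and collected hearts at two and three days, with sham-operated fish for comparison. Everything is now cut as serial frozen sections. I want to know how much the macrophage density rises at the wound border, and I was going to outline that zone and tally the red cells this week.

Base your tally on L-plastin antibody staining, counting each intact nucleus within labelled cytoplasm regardless of mCherry. In freshly damaged retina, this reporter misses many apparent macrophages despite covering essentially all control leukocytes, so your shams cannot validate it. That evidence does not establish what happens in heart, so calculate 1 − (double-positive / L-plastin-positive cells) for each group.

On both days, check adjacent sections with Mpx for neutrophils and H&E for vacuolated, debris-filled macrophages. Unless macrophages dominate and neutrophils are scarce, subtract the neutrophil density or call the result total leukocytes.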